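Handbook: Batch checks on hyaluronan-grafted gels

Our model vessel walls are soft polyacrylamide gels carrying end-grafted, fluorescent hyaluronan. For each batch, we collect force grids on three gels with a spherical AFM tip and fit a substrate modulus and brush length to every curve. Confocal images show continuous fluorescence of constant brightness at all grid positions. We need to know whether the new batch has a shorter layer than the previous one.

A fitted brush length is meaningful only where a brush exists. On patchy tissue, uncoated cells that stiffen with depth mimic short brushes, so curves need classifying. The fluorescence shows hyaluronan at every position on these gels, so the ordinary analysis applies.

1. Combine each gel's curves, since they sample one kind of surface.
2. Take geometric means of length and modulus without clustering, which would impose two groups on one population.
3. Compare batches using gels as replicates. A drop beyond gel-to-gel scatter indicates a shorter layer, because coverage is complete.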